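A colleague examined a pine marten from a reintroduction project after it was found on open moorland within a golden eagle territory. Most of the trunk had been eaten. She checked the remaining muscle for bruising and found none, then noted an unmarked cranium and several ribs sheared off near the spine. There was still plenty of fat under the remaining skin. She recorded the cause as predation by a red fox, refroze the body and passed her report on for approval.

The findings do not yet support that verdict. Sheared ribs show only that something fed, and an eagle can shear them, so she should look for tooth marks. An unmarked cranium does not exclude an eagle, and fat merely argues against starvation. Any bruised muscle may have been eaten.

The most important omission is the mouth. A small carnivore may bite an attacking eagle and keep feathers there after the injuries have disappeared. She should note whether the jaws are closed, open them and inspect as far as the throat. Any feathers need photographing in place, collecting with clean forceps and storing dry on their own. Identification is essential, since martens eat birds.

She should then swab the wound edges for DNA and examine the underside of the neck and shoulder skin. Talon punctures with hemorrhage would justify eagle predation. Eagle feathers in the mouth would justify "probable" if nothing indicates another killer. If only feeding signs remain, the entry should read "undetermined".

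These signs come from limited experience with Arctic foxes and apply only tentatively to martens, so she should seek corroboration from tracks or signs of struggle.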